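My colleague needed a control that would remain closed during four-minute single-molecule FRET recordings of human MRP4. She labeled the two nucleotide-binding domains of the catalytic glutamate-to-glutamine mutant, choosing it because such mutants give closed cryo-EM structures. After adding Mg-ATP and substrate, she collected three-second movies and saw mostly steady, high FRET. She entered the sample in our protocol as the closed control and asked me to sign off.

I cannot approve it yet. Structures and short movies show that closure is common, but cannot show that it lasts four minutes. The mutant can reopen without hydrolysis, and in the related bovine MRP1, closure lasts roughly half a minute with or without the mutation. Test it alongside wild type with and without 1 mM vanadate, keeping ATP and substrate present. Measure closed occupancy, since vanadate can also fail, and measure dwells in long, dim recordings. Correct them using 1/τ_closed = 1/τ_observed − k_bleach. Accept a trap only if it clearly outlasts untrapped wild type and exceeds about 350 seconds, which keeps half the molecules closed throughout.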